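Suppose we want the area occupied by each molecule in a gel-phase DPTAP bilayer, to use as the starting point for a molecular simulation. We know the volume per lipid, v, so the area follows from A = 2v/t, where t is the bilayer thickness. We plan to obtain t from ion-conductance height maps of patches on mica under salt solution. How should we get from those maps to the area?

Each pixel records the surface height plus the standoff s at which the current reaches its setpoint. Standoff depends on surface charge and bias V, so an edge reads

h(V) = t + s_lipid(V) − s_mica(V) = t + e(V).

Averaging opposite biases leaves t + [e(+V) + e(−V)]/2, and that remainder is not zero. At ±100 mV, a 5 nm DPTAP bilayer averages near 9 nm, which would make A almost half what it should be.

Between two stacked DPTAP layers, both standoffs are equal, giving h = t. This step is independent of bias and matches atomic force microscopy (AFM).

Scan such a region at +100, −100 and +100 mV, waiting 2–5 minutes between polarities. The mica step should shift and recover while the upper step stays fixed. A lone scan with the pipette at +100 mV gets the mica step within about 1 nm, but that still permits roughly 20% error in A.

Put the stacked step into A = 2v/t. If there are no stacks, use AFM in the same buffer at about 100 pN, checked against molecular height.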